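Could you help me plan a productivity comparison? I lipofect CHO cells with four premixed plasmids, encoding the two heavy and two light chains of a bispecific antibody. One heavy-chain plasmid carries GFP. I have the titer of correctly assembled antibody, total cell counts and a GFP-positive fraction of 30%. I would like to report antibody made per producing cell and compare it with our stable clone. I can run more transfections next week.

The natural first move is to divide the antibody made by the number of green cells. That counts cells lacking a chain as producers. Despite taking up plenty of DNA, perhaps only a third of expressing cells express all four plasmids, and more DNA is unlikely to help.

1. Put a distinguishable reporter on each plasmid.
2. Run four single-plasmid transfections for compensation.
3. Set each color's cutoff on cells given the other three plasmids only.
4. Count live singlets exceeding all four cutoffs, and divide antibody from that same culture by this count. List the any-color fraction separately.

For your existing data, estimate the complete fraction as 30% × c / [c + q(1−c)]. Here c is the share of expressing cells that have all four, and q is the share of partial cells that are green, between 1/4 and 3/4 if the plasmids behave alike. Taking c as one third gives 12–20%, so output per producer would be 1.5 to 2.5 times your uncorrected figure. Label this an estimate, since c is borrowed from another cell line until you measure it.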